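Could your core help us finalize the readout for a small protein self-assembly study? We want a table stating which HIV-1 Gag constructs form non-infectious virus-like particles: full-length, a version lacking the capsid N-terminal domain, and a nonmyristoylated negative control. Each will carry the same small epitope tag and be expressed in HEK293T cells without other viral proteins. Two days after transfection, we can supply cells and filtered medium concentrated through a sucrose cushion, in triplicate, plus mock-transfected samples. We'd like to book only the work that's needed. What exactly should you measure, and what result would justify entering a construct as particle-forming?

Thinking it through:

Would a tag immunoblot of cells and pellets be enough? It would show expression and release. But your table claims particle formation, so I need to ask what else could put Gag in the pellet.

Could free protein get there? A Gag monomer sediments at a few Svedbergs, while a particle sediments at hundreds. The cushion separates those well, and filtration removes cells and large debris.

What about vesicles? HEK293T cells shed them constantly. Many are about 100 to 150 nanometers across, with densities overlapping those of Gag particles. They pass the filter and can cross the cushion. A real particle holds a couple of thousand Gag molecules. A hundred vesicles carrying twenty each would give the same band. With an overexpressed membrane-binding protein, that is plausible.

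Do the controls exclude this? The mock has no tagged protein. The nonmyristoylated version binds membranes poorly, so it should be scarce in both particles and vesicles. Neither separates the two. Protease protection would not either, since both have a membrane.

Does this matter for your deletion? Much of the immature lattice contact comes from the capsid C-terminal domain and the adjacent spacer. I therefore think the deletion may well assemble. But it keeps its membrane anchor, so it could also be released without forming proper shells. I am fairly confident that a blot cannot decide between these outcomes.

I would book an anti-tag immunoblot of cells and pellets for all replicates, plus cryo-electron microscopy of the pellets, including both controls. Enter a construct as particle-forming when it is reproducibly released above the nonmyristoylated control and shows enveloped particles with a dense Gag layer beneath the membrane, absent from mock. Allow irregular sizes and a thinner layer for the deletion. If there is a band but no such structures, enter it as released, with assembly unconfirmed.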